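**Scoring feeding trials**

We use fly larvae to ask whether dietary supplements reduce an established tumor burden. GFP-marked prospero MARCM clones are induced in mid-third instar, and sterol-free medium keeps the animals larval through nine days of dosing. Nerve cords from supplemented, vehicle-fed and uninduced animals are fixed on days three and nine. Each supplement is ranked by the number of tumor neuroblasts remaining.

1. Stain for Miranda, GFP, DNA and phospho-histone H3. After roughly a week, many of these neuroblasts look quiescent and retain Miranda without GFP, so fading could pass for a cure.
2. Image entire cords and outline contiguous three-dimensional groups of surplus Miranda-positive cells with GFP hidden. A green mask would discard the unlabelled survivors.
3. Exclude solitary neuroblasts at the positions seen in uninduced animals of the same age and diet. Shape cannot separate them, because normal neuroblasts also shrink with age.
4. Count all group members, accepting nuclear Miranda, and rank supplements on this total. It does not depend on reporter activity.
5. Divide GFP-positive members by all members separately for every diet and day. A supplement might alter labelling, so the vehicle fraction cannot correct other groups.
6. If Miranda totals drop, assay death and differentiation, since counts cannot distinguish them.
7. Confirm that uninduced cords lack groups and that both counts agree in young, fully labelled clones. Grouping by contact has not been verified by independent lineage tracing.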